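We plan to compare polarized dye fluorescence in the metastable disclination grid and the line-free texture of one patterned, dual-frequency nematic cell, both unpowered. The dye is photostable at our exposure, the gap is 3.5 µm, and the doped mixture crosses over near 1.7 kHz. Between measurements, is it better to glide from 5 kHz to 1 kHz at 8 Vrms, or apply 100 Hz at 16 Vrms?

Bleaching is the familiar worry in sequential fluorescence measurements, but your dye tolerates the exposure. I would look instead at whether the second condition is really free of the first. When two states have a barrier between them, a strong temporary distortion can leave the system able to fall back, probably because part of the earlier structure endures.

With 100 Hz alone, the director would rise, but areas of grid could reform at zero field. You would then compare the grid with a mixture of textures and underestimate the difference.

Choose the glide. It crosses the frequency range where strong director fluctuations destabilize the lines, an effect that is observed but unexplained. Keep the amplitude at 8 Vrms and take tens of seconds to go from 5 kHz to 1 kHz. Watch for breakup, since the doped mixture may need a slower pass or slightly more voltage. Remain at 1 kHz until the cell is mostly vertical and clear of lines, then turn off. Let it relax and confirm, without polarizers, that no grid remains where you will collect fluorescence.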